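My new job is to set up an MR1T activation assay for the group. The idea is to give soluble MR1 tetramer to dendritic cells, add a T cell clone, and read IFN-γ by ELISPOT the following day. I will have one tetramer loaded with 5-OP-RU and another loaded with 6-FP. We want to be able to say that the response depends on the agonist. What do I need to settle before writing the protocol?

The main thing is the dose. I'm tempted to use plenty and trust 6-FP to stay negative, since it's a non-stimulatory ligand. But concentrated MR1/6-FP tetramer can draw IFN-γ from MR1T cells when it's given to dendritic cells. That's only a qualitative finding in a lone clone, and ours may behave differently, but our whole claim depends on this control.

Could I check it quickly on a coated plate? No, because the same tetramer is silent in that format, so a clean result would tell me little. I can't look up a safe concentration either, because none has been defined.

So my first plate needs our dendritic cells and our clone together. I'll run MR1/6-FP at the highest dose anyone expects to use and at dilutions covering all the others, with MR1/5-OP-RU beside it at each step. I'll go well below 1 pM, as the agonist should still work around there. Wells with no reagent will give me the baseline.

If the control creeps up, I'll try less of both, though I can't count on that solving it. The protocol will specify a matched dose only once I've seen the agonist stimulate there with the control at baseline.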